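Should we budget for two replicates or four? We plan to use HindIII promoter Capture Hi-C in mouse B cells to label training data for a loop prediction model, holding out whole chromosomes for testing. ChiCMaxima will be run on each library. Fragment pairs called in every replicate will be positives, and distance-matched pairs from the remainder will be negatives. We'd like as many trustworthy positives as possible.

**Best answer:** Leakage between neighbouring training and test loci is the standard objection, and your chromosome holdout deals with it. The budget depends more on your requirement for a unanimous vote on an exact position. Thin sampling jitters the apparent position of a real signal, so each extra voter is another opportunity for an accidental veto.

Here each library can place a true loop on a slightly different fragment. Four libraries would probably buy you fewer positives than two, while rejected real loops would enter your pool of negatives.

Even two good replicates can share under 10% of ChiCMaxima calls exactly. GOTHiC's rate of about half is tempting, but its calls can overlap active chromatin less often, so they needn't make better labels. The evidence across labs is mixed, which makes a pilot worthwhile.

Sequence two libraries, and measure how far each call is from the nearest for its bait in the other. Set a tolerance from the result, starting at 20 kb. Define positives as calls supported within it in every replicate, and keep negatives outside that distance from any call. Count the positives before paying for more libraries, and train the model to predict contacted regions, since these labels cannot pinpoint enhancers.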